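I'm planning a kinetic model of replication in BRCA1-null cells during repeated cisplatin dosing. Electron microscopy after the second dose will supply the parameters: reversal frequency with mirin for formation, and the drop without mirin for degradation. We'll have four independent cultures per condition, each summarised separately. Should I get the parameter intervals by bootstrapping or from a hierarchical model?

Pseudoreplication is the standard objection, but you already treat cultures as the units.

Look instead at the assumption that a drug zeroes one rate and leaves the others fixed. A target with two jobs breaks it, and the fit silently loads both changes onto one parameter. Bafilomycin, meant only to halt lysosomal digestion, probably also slows protein export from the Golgi, so what accumulates misrepresents normal delivery.

Your delivery term is fork reversal. Earlier cisplatin promotes its rival, repriming, and mirin both reduces detectable repriming gaps and may channel those forks into reversal. Both your parameters could come out too high, and neither kind of interval would reveal it.

Mirin rescue is compatible with heavy degradation or with scant formation, so get separate inputs first. Constrain degradation with DNA fiber shortening under matching doses, remembering that fibers miss short resection. Assess formation without mirin in isogenic BRCA1-proficient cells after one dose and two, scoring internal gaps as well. Their forks are protected, although they adapt more weakly, so don't transfer the size of the drop directly. Then fit hierarchically, allowing mirin to alter formation too. Until you have those data, label the difference only as "mirin-sensitive reversal".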